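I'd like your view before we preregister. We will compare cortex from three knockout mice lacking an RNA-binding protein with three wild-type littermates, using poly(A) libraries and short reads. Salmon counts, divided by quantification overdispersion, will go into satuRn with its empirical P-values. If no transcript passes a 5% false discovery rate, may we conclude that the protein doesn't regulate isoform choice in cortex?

Your conclusion would lean on a negative from a small sample, obtained with input prepared for a different family of models. An absence is informative only when the procedure, as actually fed, could have revealed a presence.

With three animals per group, satuRn can return nothing even when many real switches exist. You might therefore dismiss a true regulator. Inspecting the near misses would be shaky too, since division can promote false ones, perhaps by disturbing the gene totals and shares on which satuRn relies.

An empty list would say very little. Preregister diffSplice in edgeR 4.6 or later, which tends to be much more powerful at this size without losing error control. Compute `catch$counts / catch$annotation$Overdispersion` from catchSalmon's output, then filter, normalise and fit with glmQLFit. This input helps limma and DEXSeq as well, and DRIMSeq hardly at all. Specify raw estimated counts for any satuRn analysis. As other groups have had mixed results, include a sensitivity check: simulate twofold switches at your depth and replication, and report how many each method recovers.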